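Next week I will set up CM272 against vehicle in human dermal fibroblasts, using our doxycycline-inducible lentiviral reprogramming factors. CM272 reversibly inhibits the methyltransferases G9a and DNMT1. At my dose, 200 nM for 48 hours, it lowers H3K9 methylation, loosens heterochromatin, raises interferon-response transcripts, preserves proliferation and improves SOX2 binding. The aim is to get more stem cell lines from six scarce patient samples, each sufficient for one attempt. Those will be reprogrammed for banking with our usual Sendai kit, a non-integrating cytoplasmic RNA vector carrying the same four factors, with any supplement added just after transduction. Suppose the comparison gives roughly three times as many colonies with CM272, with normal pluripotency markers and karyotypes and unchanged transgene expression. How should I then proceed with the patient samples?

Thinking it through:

A threefold gain would be convincing if counts were reasonable and replicated. Thirty colonies against ninety, for example, differ by more than five times the counting error. Toxicity looks unimportant because proliferation is preserved, and lasting damage from 48 hours of reversible inhibition seems unlikely given normal markers and karyotypes. The chromatin benefit should also carry over in principle, since both systems supply the same four factors.

The interferon response transfers differently. Once integrated, a lentiviral cassette is transcribed like a host gene and is relatively insensitive to antiviral defences. Sendai must copy and transcribe its RNA in the cytoplasm, where interferon-induced proteins block translation and degrade viral RNA. These proteins accumulate over hours to a day, so treatment just after transduction would overlap the first day or two in which the vector establishes itself. Sendai has its own interferon antagonists, but they may not fully overcome an added stimulus. Unchanged lentiviral expression offers no reassurance on this point.

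The possible loss is comparable to the gain. Reprogramming needs adequate amounts of all the factors together, so if the fraction of cells reaching that level fell by two thirds, the whole benefit would vanish, and a tenfold fall would leave less than a third of the usual yield. Meanwhile, an illustrative efficiency of 0.05 percent from 100,000 cells already gives fifty colonies, whereas banking needs only a few good clones per patient. Extra colonies would help mainly with poor samples, which are also those most easily lost altogether.

The lentiviral result alone should therefore not put CM272 on the patient cells. Suppression of Sendai is a credible risk, though its size is uncertain. Keep the six samples frozen while comparing CM272 with vehicle on replaceable fibroblasts, using the actual Sendai kit and intended timing, and scoring early vector expression and final pluripotent colonies. Add the drug to the patient cultures only if the gain holds there, and otherwise use the standard protocol.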